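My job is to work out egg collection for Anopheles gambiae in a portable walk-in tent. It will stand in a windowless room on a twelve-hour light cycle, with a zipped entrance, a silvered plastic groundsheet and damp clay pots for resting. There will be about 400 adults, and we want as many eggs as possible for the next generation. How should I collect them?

Any dish I choose will be tiny beside that mirror-like sheet. I would be relying on an animal to pick out the real resource from an enormous possible imitation. Wherever the two give similar signals, some effort is likely to be spent on the wrong one.

With metal floors in large dark cages, this species often lays on the ground, probably mistaking the reflection for water. Silvered plastic is a different material, so I can only suspect that it does the same. If it does, I'll lose offspring and might blame the adults for mating badly in the tent.

What works over metal is a dim light on the dish all night, so I won't simply copy the bench habit of total darkness. General twilight wouldn't distinguish the dish, either. Two or three days after feeding, I'll cover a soaked sponge with filter paper in a 16 cm dish and set it by the pots before dusk. I'll aim a faint, cool lamp at it, powered separately from the room timer. To check the need on this material, I'll alternate lit and unlit collections, counting eggs in cleaned squares of groundsheet and scaling up. If light improves the dish's share, I'll keep the lowest setting that captures most of the eggs.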